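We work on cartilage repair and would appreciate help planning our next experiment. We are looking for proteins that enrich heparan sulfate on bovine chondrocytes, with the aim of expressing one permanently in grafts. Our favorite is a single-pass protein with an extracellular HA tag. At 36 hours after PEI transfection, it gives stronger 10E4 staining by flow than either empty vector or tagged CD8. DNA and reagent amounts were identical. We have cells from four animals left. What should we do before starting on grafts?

First find out whether the gain exists without PEI. This polymer attaches to heparan sulfate proteoglycans and encourages their removal from the surface. Your vector and CD8 cells may therefore have lost staining, while your protein helped its cells keep theirs. Identical amounts cannot reveal that, and a graft long past transfection would have no such loss to prevent.

1. Split each animal's cells into seven conditions: the three plasmids with Lipofectamine, the same three with PEI, and no treatment. The Lipofectamine set is the deciding comparison.
2. Collect all seven together at 36 hours, avoiding trypsin, and stain with 10E4.
3. Before looking at your protein, compare both empty-vector samples with untreated cells. This shows how much your PEI dose removes and whether Lipofectamine leaves the signal alone. Cationic lipids can interact with proteoglycans too. If yours alters staining, move to electroporation or stable inducible expression.
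4. Stain intact cells for HA with an antibody that does not bind heparan sulfate. Surface expression must be similar with both reagents, or a missing effect could simply mean poor delivery.
5. Subtract background from the medians and calculate R = test / empty vector for each reagent. For each animal, take log(R with PEI) − log(R with lipid), and report the mean with its confidence interval. A positive value means the effect is larger with PEI.

Proceed to grafts if your protein raises staining with both reagents and takes it above untreated cells. If it only brings PEI-treated cells back toward normal, it is probably protecting them, and you should describe the effect as PEI-dependent. That could be interesting trafficking biology, but you would need a direct uptake assay, since shedding or epitope masking can also reduce staining.

PEI-driven uptake is independently supported, but evidence that a protein can oppose it is narrow and mostly qualitative. These seven conditions will show whether it matters in your chondrocytes.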